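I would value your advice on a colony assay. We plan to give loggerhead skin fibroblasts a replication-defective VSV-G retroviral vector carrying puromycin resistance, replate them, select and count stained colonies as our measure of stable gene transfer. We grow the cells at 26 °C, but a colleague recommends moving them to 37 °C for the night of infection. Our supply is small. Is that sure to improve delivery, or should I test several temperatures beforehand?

Yes, it improves delivery, and you can omit the temperature test. Loggerhead skin fibroblasts exposed to this type of vector at 26 °C transduce poorly. Puromycin would then clear most of the dish, leaving you to suspect a stock that may be fine. At 37 °C the vector gets into something like a third of the cells. That advantage arises before selection begins, so it applies when you score colonies too. Whether it comes from better enzyme activity or quicker uptake has not been worked out, but you get it in either case.

Don't expect a third of the plated cells to make colonies, since each must also recover and grow at low density. The controls below account for that.

1. Prepare dividing cultures at 26 °C, including two sets that will receive no vector. Use a puromycin concentration that you have confirmed kills untransduced cells at that temperature.
2. In your biosafety level 2 facility, add vector to the experimental dishes and hold them at 37 °C for 12–20 hours. This is the step that makes the difference. Warm one vector-free set alongside them and leave the other at 26 °C.
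3. Take off the inoculum, give every dish fresh medium and return them all to 26 °C. Do not extend the warmth into the selection period.
4. Allow several days for recovery and expression of resistance. Compare the two vector-free sets for cell loss and renewed division, so that you can see any setback from heat before adding a drug.
5. Replate known numbers of cells with and without puromycin, and put some vector-free cells under selection to confirm complete killing.
6. Grow the colonies at 26 °C, then stain and count. Divide colonies per cell plated with drug by colonies per cell plated without it, and use that ratio as your estimate of stable transfer.

Follow your colleague's advice on the first run.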